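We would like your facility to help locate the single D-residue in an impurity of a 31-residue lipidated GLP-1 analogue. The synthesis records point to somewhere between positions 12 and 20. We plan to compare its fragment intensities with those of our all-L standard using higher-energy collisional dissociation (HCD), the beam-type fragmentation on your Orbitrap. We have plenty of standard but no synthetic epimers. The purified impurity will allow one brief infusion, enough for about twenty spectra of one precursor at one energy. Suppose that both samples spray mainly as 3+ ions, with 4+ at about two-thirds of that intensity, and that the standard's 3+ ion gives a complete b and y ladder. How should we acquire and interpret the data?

Because epimers have identical fragment masses, the location must come from changes in cleavage rates. The tempting precursor is 3+, with its stronger signal and complete ladder. But coverage only shows that each bond can break, and you need the intensity changes to stay near the D-residue.

Consider where the protons sit. Familiar analogues of this kind have two arginines and an N-terminal histidine, with the lysine acylated. I am assuming yours is similar. Three protons can then be largely held at basic sites, so cleavage depends on the chain folding to deliver one. A single inversion could alter that folding and change intensities far away, showing that the samples differ while pointing to the wrong place. A fourth proton should be more mobile, and the extra repulsion should extend the chain, favouring local stereochemical effects.

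What would 4+ cost? At two-thirds of the intensity, counting noise rises by about 22%, or hardly at all if longer filling reaches the same ion target. A fragment carrying 1% of 100,000 ions has roughly 3% counting noise per scan and under 1% over twenty. Signal is therefore unlikely to be limiting, whereas averaging cannot remove a misleading conformational effect. The 4+ ladder might have gaps, but you only need the region around positions 12 to 20, and can examine that using standard alone.

I would spend the whole infusion on 4+. First use the standard to find the lowest energy giving good coverage across that region, leaving some precursor intact to limit secondary fragmentation. Then bracket the impurity with standard infusions at matched concentration and identical settings, so that normal variation is measured.

For each bond, calculate the impurity-to-standard ratio of normalised fragment intensity, summing fragment charge states. Look for a sharp change at neighbouring bonds, supported by complementary b and y ions. I am moderately confident that 4+ will localise better, though without synthetic epimers the result is a candidate site, uncertain by a residue or so. If the differences are scattered, report the position as unresolved.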